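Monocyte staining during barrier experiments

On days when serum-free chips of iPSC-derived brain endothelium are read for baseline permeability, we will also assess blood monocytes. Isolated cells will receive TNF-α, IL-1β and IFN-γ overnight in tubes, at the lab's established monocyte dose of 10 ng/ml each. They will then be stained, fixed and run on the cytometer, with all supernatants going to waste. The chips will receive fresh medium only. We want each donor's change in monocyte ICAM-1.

This mixture calls for picogram dosing when it touches iPSC-derived brain endothelium. In one line grown without serum on static nanomembrane chips, overnight exposure to just 50 to 100 pg/ml each causes cell loss. Here the treated monocytes end in the cytometer and their medium ends in the waste. The endothelium is never exposed, so the usual procedure applies.

1. Divide each donor's cells into stimulated and unstimulated tubes, because resting ICAM-1 varies between people.
2. Add the established 10 ng/ml of each cytokine. A dose chosen to spare endothelium could understimulate monocytes.
3. Incubate all tubes for the same period, so that timing does not masquerade as a donor difference.
4. Stain with the usual panel and a fixable viability dye, then fix. Dead cells bind antibody nonspecifically and need to be gated out.
5. Acquire paired tubes with the same settings, so that each stimulated sample can be compared with its own control.
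6. Read the chips as scheduled, and keep the monocyte dose unchanged. Neither measurement requires an endothelial titration.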